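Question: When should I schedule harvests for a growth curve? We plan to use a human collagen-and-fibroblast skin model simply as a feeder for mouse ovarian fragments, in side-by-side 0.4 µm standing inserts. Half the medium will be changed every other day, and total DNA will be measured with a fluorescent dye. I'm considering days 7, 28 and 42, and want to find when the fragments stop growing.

Best answer: Your schedule leaves a long unobserved stretch in which motile cells live next to a specimen, followed by an assay that counts everyone's cells alike. If one population joins the other during that gap, its expansion gets folded into the curve.

Here, feeder DNA could keep the line rising after the ovarian tissue has stopped growing, so you would put the plateau too late or miss it entirely. Healthy-looking fragments would give you no warning.

Skin-model fibroblasts can make their way into a separate 0.4 µm standing insert by roughly the third week, and surround its contents with cells and matrix. Their route remains unknown, and other labs have had mixed results, so use your time points to check whether it affects you.

Add harvests at days 14 and 21, and examine the well floor and inserts weekly. At every harvest, image the fragments before disturbing them, then extract them with any surface layer attached. Run human-specific qPCR on part of each extract, with feeder and unexposed ovary as controls, which should show whether and when foreign DNA appears. Report the fraction of positive wells, and plot the curve with and without them. If you find crossover, try transferring the inserts to fresh plates at each feed, and repeat the human DNA test before trusting the late points.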